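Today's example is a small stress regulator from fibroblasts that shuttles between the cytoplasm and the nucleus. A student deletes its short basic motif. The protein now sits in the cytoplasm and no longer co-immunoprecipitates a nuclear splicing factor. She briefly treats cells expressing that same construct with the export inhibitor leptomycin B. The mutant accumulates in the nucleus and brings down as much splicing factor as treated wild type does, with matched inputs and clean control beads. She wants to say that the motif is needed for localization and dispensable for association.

Can she say that? Ask what she had to put on the protein to get it back into the nucleus.

Often the answer is a viral nuclear localization signal, and then we have a difficulty. One basic motif has been removed and another supplied, and the newcomer might take over a role in binding, even from the far end of the chain. In that event we would return to the native motif, change the third residue of its core, which importin usually tolerates, and look for a nuclear protein that has lost its partner.

But our student put nothing on the protein. A small protein can diffuse through nuclear pores, and she simply blocked its export. The molecule on her beads has neither the original motif nor a replacement, yet it associates normally. Her treated wild type gives her the right comparison for any effect of the drug.

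So take the rescue at face value. Under these conditions, the motif promotes nuclear accumulation and is dispensable for association. She can write that without making further mutants.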